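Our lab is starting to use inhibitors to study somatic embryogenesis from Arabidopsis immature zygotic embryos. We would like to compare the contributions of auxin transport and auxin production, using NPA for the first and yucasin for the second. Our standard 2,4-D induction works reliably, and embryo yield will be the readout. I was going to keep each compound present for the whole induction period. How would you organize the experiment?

I would leave the inhibitors out for the first day. NPA can be applied from dissection, but yucasin given that early can kill the entire batch. You could then conclude that production matters more than transport simply because one set of explants was dead. Good growth on solvent would give you no warning.

Start everything on ordinary induction medium. The next day, distribute the explants among yucasin, NPA and matched solvent plates, so that timing and handling are comparable. Treatment will still precede detectable new embryo identity by roughly five days. If transport during the first day interests you, add NPA from dissection with its own control.

Titrate yucasin across 50–150 µM, looking for fewer embryos on tissue that remains alive. Keep a running record of survival and growth. After two weeks, transfer to half-strength MS with 1% sucrose and no 2,4-D, and count seven days later. Interpret an empty plate only if its explants survived.

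The yucasin warning has only one laboratory behind it, so a small comparison of immediate and delayed exposure is worthwhile.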